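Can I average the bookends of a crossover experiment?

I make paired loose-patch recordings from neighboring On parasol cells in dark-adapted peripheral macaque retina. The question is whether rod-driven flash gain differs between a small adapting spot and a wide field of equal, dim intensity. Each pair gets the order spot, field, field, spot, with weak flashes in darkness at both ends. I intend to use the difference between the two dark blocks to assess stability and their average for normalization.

Dark gain in On parasol cells is nonlinear, slightly below maximum and strongly dependent on previous light. Your adapting stimuli can therefore raise the closing value without meaningful bleaching, which would distort the stability estimate and lower your normalized gains. How long this lasts is uncertain.

Normalize only to the opening block, collected before the tissue sees any background, and state its flash strength. For stability, deliver an unchanging weak flash on a uniform 0.05 isomerizations per rod per second, directly after that block and after each condition. Reject periods where this response stays shifted beyond trial noise.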